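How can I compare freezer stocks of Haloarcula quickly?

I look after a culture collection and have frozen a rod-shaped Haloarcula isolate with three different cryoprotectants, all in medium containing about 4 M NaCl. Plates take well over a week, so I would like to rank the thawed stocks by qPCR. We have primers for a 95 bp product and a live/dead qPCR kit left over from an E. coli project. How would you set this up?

Best answer: The signal in these assays comes from every target the dye fails to block. Propidium monoazide (PMA) enters broken cells and modifies their DNA under light. Concentrated salt weakens its action, an S-layer may impede entry, and short targets often escape modification. Your setup would therefore make dead stocks look partly alive, while diluting with water could burst the survivors.

Borrow the Halobacterium remedy, which needs both spheroplasting and a product near 580 bp. Suspend pelleted cells in 15% sucrose, 2 M NaCl and 25 mM KCl. Add EDTA to 5 mM and look for rounding of live cells after ten minutes. Split the sample, add 50 µM PMA to one part, and leave both in darkness for ten minutes. Expose them to 470 nm light for 40 minutes on ice, lyse tenfold in water, and amplify. With ΔCt defined as the dye-induced delay, estimate intact cells as 2^−(stock ΔCt − fresh ΔCt).

The recipe is supported by only one Halobacterium strain, so revalidate it using known live/killed mixtures. Fresh cells should barely shift, and killed cells should shift ten cycles or more. Plate some thawed cells before spheroplasting too, since freezing may leave survivors fragile. Treat rankings based on less than a cycle cautiously.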